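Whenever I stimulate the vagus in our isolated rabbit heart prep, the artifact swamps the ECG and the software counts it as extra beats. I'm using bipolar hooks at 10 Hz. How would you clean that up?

I'd first reduce current spread at the hooks, and count beats from left ventricular pressure if you have a balloon in, since that signal is immune to the artifact.

Use an isolated stimulator, lift the nerve clear of the perfusate, wick away fluid bridging the hooks, and cover the contact with warm mineral oil or petroleum jelly. Keep the hooks about 2 mm apart. Try biphasic pulses of 0.1 to 0.5 ms at the lowest current giving the slowing you need, rechecking the response because shorter pulses need more current.

Next, twist each lead pair, separate the stimulus and recording cables, and use a single ground. Rotate the ECG electrodes to minimize the spike, or switch to a closely spaced bipolar pair on the ventricle.

If spikes remain, record the stimulator's sync output and blank from 1 ms before to about 5 ms after each pulse, which costs only 6% of the trace. Interpolate across those gaps before filtering, since filters broaden spikes into something resembling a QRS. A long tail suggests amplifier saturation, so lower the gain. Avoid a 10 Hz notch, which distorts the QRS and leaves the harmonics.

Check a stimulation run by eye afterward. A reported rate locked at 600 or 300 per minute suggests you're still counting every pulse or every other one.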